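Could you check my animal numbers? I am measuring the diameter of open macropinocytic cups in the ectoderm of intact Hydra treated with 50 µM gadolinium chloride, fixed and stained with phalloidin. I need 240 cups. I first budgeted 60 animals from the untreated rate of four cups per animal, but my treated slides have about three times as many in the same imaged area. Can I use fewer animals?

Yes, you can scale down. More cups would be a poor reason to cut numbers if you needed dextran-filled vesicles, because cups can accumulate without completing engulfment, and gadolinium gives no detectable vesicle gain after a 20-minute pulse. You are measuring the cups themselves, however, so your phalloidin counts describe exactly the stage you need. Divide the target by the treated yield: 240 cups at 12 per animal requires 20 animals. Spread them over independent preparations, add a few for mounting losses, and keep the dose and imaged area unchanged.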